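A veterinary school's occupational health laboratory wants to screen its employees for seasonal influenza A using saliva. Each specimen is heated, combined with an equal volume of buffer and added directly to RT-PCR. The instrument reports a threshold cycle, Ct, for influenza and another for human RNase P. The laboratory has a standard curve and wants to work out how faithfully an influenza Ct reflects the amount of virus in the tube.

Begin with N target copies in a well. At full efficiency, they double each cycle until they reach a threshold T, so Ct = log₂(T/N). If interference leaves only a fraction f effectively available, Ct rises by log₂(1/f). Apparent fold loss is therefore 2^(observed Ct − expected Ct), and seven extra cycles look like a loss of over a hundredfold.

Without extraction, nothing removes saliva's particulates, which probably carry inhibitors. Mixing just before transfer sends more into the well, which can lower f until a positive reads negative.

It follows that the solids should stay behind. Mix when adding buffer, rest the tube upright for at least five minutes, and pipette only the upper liquid.

RNase P is a different template with its own abundance, so its amplification cannot establish f for the virus. Some rested samples still fail, and a separately spiked aliquot reveals this more directly.

Support comes from SARS-CoV-2 and is inconsistent across laboratories. For influenza, spike a few dozen individual negatives with inactivated virus before heating, then compare delays and detection with and without settling.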